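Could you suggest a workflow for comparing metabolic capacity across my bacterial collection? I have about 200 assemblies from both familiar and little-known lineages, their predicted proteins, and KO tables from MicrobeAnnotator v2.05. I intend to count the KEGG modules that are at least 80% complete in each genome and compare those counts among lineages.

Clean the tables before counting. Your annotator treats every match to a thresholdless KOfam profile as an annotation, even at e-values above 1, which can push absent pathways over your 80% line.

1. Identify KOs lacking numeric thresholds in your KOfam release's metadata and discard their calls, whatever the source label says. This step matters most.

2. Readmit a discarded hit only if it scores at least as well as the weakest sequence used to build that profile. Without such rescoring, report the affected modules as unassessed.

3. Apply the listed thresholds to all other profiles.

4. Revisit unannotated proteins in unfiltered search results. Accept a KO when every hit with an e-value of 1e-5 or less and at least half its threshold score names that KO. Expect roughly a tenth more annotations, varying by lineage.

5. Recount modules using each protein's accepted hit with the lowest e-value, and compare with the original counts.

These relaxed cutoffs are not known to be optimal, so inspect alignments, domains and adjacent genes wherever a conclusion rests on one call.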